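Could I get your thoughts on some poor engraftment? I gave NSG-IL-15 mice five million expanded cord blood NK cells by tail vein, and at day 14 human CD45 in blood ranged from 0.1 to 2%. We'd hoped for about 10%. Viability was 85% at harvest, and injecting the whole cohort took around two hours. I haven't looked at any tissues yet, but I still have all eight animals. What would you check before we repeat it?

I'd check the tissues first, because blood can underestimate NK engraftment, but my main suspect is the two-hour wait. Concentrated cells settle, clump and lose viability, and yours started at only 85%. Plot engraftment against injection order. A downward trend implicates holding time, while scattered lows suggest uneven mixing or partly missed veins.

Take a high, a middle and a low mouse and stain blood, spleen, liver, marrow and lung for human and mouse CD45, CD56 and CD3, with a viability dye and counting beads. Include blood spiked with human cells as a staining control. Rebleed the other five at days 21 and 28. Plenty of tissue NK cells or rising counts would mean the graft is better than it looks.

If everything is low, confirm the strain and plasma human IL-15, then review the culture, since prolonged expansion or recent thawing can reduce persistence. Also check whether your 10% target came from NOG-IL-15 mice, which make more IL-15, as it may be optimistic for your strain.

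For the repeat, aim for over 90% viability, prepare cells in batches injected within 30 minutes, and mix before loading each syringe. Warm the tails and record doubtful injections. If that isn't enough, pilot an earlier harvest, ten million cells or about 1 to 1.5 Gy the day before, weighing daily because conditioning adds toxicity. In this strain, irradiation may improve tissue engraftment without raising blood counts.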